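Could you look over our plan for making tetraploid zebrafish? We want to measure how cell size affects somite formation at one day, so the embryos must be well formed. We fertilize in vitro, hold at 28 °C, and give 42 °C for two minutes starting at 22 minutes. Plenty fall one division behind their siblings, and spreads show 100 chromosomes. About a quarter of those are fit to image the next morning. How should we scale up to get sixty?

Before adding clutches, move the start of the shock to 18 minutes. Your spreads show that the genome doubles, but they say nothing about heat damage, which depends on the stage heated. At 22 minutes, mitosis is beginning and embryos are vulnerable. They cope best in the roughly two minutes between pronuclear fusion and prophase.

The size of the benefit is uncertain, and your clock may differ slightly, so check it:

1. Fix unheated embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to see when fusion ends.
2. Across several clutches, shock siblings at two-minute steps around that point, including 13 and 22 minutes for reference. Transfer them in a mesh-bottomed tube.
3. At 35–45 and 50–60 minutes, keep clean one-cell and two-cell stalls.
4. Multiply the fraction stalling cleanly by the fraction of those looking normal at one day.

Divide sixty by the best product to find how many embryos to treat. Do not judge timing by later survival, because tetraploids die by about five days regardless.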